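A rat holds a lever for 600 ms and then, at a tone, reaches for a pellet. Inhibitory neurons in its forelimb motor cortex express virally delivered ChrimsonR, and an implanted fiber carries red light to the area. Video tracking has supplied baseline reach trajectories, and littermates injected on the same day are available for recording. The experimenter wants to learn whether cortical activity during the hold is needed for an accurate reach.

The pulse rate largely determines whether this experiment isolates the hold. Cortex can stay suppressed far longer than opsin closure and GABA-A decay would predict, so a conventional 40 Hz train may also disable the reach itself.

Find the slowest effective train with an optrode in the awake littermates. Begin at 10 Hz, using 2 ms pulses of 635 nm light at 2 mW from the patch cable tip, and also try 5, 20 and 40 Hz. Collect about 20 repeats per rate, each with 4 s of baseline, 600 ms of stimulation and several seconds of recovery. For suppressed units, compute suppression as 1 − (firing rate during the train / baseline rate). Inspect rebound and the time to regain baseline.

Adopt the lowest rate that nearly abolishes firing, provided that recovery is brief relative to the reach. Spikes between pulses call for a faster train, and prolonged silence calls for a slower one. The starting values rest on limited mouse recordings, so the rat measurements must decide.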